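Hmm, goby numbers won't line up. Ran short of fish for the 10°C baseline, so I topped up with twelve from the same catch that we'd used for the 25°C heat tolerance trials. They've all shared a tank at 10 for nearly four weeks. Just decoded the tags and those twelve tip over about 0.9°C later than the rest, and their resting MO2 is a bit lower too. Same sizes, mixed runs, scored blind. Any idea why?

Most likely those twelve are still carrying their thermal history. A higher CTmax and lower resting MO2 at a common temperature are what you'd expect from fish that are less cold acclimated. Heat tolerance tends to be lost more slowly than it's gained, especially in cold water, so four weeks at 10°C may not have been enough.

The earlier trial could also contribute. Heat hardening usually fades within days, but a CTmax test on warm acclimated fish may raise the next one weeks later. If any died in those trials, or you picked the ones that recovered best, you may also have selected tolerant individuals. Check your records for that first, comparing the twelve's original scores with the rest of the 25°C group. Look at their weight change too, since poor feeding would lower MO2, though it wouldn't readily explain the CTmax.

The most useful test is to hold everyone at 10°C for another four weeks, then rerun the twelve alongside twelve of the others. Measure MO2 first, with the same fasting period, and keep the ramp rate unchanged. A shrinking gap points to carryover, although it won't fully separate acclimation from test experience, as both groups will now have been tested. A steady gap suggests selection or a longer lasting change.

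For now, use only the fish that never went to 25°C as your baseline and report the twelve separately. Pooling them would understate the rise in CTmax from 10 to 25°C and overstate the rise in MO2. If that leaves too few, top up with fresh fish from the same site, allowing for catch date in the analysis.

Next time, reserve the baseline fish and a few spares before any go into the warm treatment. If fish must do both temperatures, test cold first, since cold history seems to leave little trace after a month in the warm. Splitting them between the two orders only halves the bias. If warm has to come first, allow six to eight weeks at 10°C. That's only a starting estimate, so check that CTmax has levelled off, using different spares with the same history each time.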